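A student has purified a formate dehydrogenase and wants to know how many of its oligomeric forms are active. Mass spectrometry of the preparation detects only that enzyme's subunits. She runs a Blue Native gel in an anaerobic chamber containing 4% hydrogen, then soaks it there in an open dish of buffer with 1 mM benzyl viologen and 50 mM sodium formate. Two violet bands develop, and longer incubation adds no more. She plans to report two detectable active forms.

Start from what makes a band: colour accumulates as an enzyme transfers electrons from its substrate to the dye. Visibility therefore depends on substrate supply.

For a hydrogenase, that supply is about 0.8 mM multiplied by the H2 pressure in atmospheres. Chamber gas gives roughly 30 µM, which can leave major forms invisible, so an inventory requires a sealed vessel under pure hydrogen.

Here the electrons come from formate, already dissolved at 50 mM, and hydrogen pressure does not enter the calculation. She should keep her open dish, confirm that omitting formate abolishes staining, and report both forms.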